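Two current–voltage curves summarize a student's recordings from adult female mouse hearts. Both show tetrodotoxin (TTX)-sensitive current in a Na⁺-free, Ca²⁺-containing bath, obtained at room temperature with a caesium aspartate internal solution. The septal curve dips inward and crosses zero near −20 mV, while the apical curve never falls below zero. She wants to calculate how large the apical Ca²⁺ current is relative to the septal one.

A reversal near −20 mV is far too negative for a pure Ca²⁺ current, whose equilibrium potential is strongly positive. Another ion must be leaving, and pipette Cs⁺ can pass through cardiac Na⁺ channels.

Let A be the magnitude of Ca²⁺ entry through those channels, B the magnitude of Cs⁺ exit, and L all TTX-insensitive current. The control record is L − A + B, and the blocked record is L. Subtracting leaves D = B − A.

Thus the zero crossing merely marks A = B. Wherever B exceeds A, the curve is outward despite continuing Ca²⁺ entry, as happens in mouse apex. The ratio D(apex)/D(septum) reliably gives A(apex)/A(septum) only once B is eliminated.

She should therefore record new cells with impermeant N-methyl-D-glucamine inside (150 mM, plus 4 mM Mg-ATP and 5 mM EGTA, pH 7.3 with HCl), keeping both solutions free of permeant monovalent cations. Then D = −A, and she can normalize to capacitance and compare regions across voltages. Any cell still giving outward D needs longer dialysis and a stability check.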